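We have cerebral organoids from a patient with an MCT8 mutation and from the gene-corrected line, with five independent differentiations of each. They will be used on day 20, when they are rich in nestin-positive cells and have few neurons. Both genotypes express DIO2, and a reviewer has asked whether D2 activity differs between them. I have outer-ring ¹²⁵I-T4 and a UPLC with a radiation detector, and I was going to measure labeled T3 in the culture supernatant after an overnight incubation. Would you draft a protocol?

Labeled T3 reaches the supernatant only if it escapes degradation and gets out of the cells that made it. Day-20 organoids can release none that you can detect despite having active D2, so both genotypes could appear inactive. Binding inside precursors is a possible but untested reason, and breakdown by D3 is another. Your transporter mutation could further confuse the comparison by altering hormone movement.

Use sonicates, include cold T3 as a competitor for D3, and extract the entire reaction.

1. That morning, repurify the tracer over LH-20.
2. Collect three pools per differentiation, all on exactly day 20, since activity climbs steeply around this age. Wash them with chilled PBS.
3. Disrupt them by sonication in ice-cold 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Keep a portion for the protein assay and bring the remainder to 20 mM dithiothreitol.
4. Assemble 200 µL reactions in the same buffer with 75 µg protein, roughly 100,000 cpm tracer, 1.5 nM total T4 and 10 nM cold T3.
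5. Incubate for two hours at 37°C, including tubes without tissue.
6. Precipitate with two volumes of cold methanol and centrifuge. Dilute the extract in 20 mM ammonium acetate for UPLC.
7. Compute pmol/mg/h as 2 × blank-corrected T3 fraction × 0.3 pmol ÷ (0.075 mg × 2 h). The leading 2 is needed because half the label leaves as iodide.
8. Average the pools, giving five values per genotype.

Pilot the time and protein first, aiming for linearity and under 20% substrate use. Look for roughly equal labeled iodide and T3, suppression by 100 nM cold T4, and little effect of 1 mM propylthiouracil. Any T2 or reverse T3 calls for more cold T3.

Tell the reviewer that this compares D2 capacity and does not measure T3 production in intact tissue.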